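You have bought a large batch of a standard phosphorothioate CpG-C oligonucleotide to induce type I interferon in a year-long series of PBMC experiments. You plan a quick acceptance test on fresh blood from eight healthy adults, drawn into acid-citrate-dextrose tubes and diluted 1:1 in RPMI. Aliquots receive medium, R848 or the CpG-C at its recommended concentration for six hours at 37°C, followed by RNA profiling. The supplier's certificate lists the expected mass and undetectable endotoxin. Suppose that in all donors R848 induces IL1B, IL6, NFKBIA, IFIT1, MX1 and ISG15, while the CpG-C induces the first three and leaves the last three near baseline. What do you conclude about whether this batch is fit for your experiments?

The pattern is the same in all eight donors, so individual variation is a poor explanation. R848 induces IFIT1, MX1 and ISG15, which shows that the blood can make and respond to interferon and that the profiling detects it. CpG responses can be slower, but in responsive PBMCs I would expect some rise in these sensitive genes by six hours.

The inflammatory response to the CpG-C might suggest contamination. Undetectable endotoxin argues against the obvious culprit, which would also tend to induce interferon genes. The correct mass makes a gross synthesis error unlikely, although it does not prove biological activity.

The recommended concentration and expected interferon response, however, usually refer to isolated cells in medium with around ten percent serum. Your test contains roughly a quarter human plasma, along with red cells, platelets, granulocytes and citrate. A phosphorothioate oligonucleotide is a sticky polyanion that binds plasma proteins and cell surfaces, and it must be taken into the appropriate endosomes of rare plasmacytoid dendritic cells to induce much interferon. Binding could reduce or redirect that delivery, and citrate's chelation of calcium could interfere further.

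R848 does not control for this, because it is a small molecule that reaches its receptors without the same uptake machinery. Meanwhile, IL1B, IL6 and NFKBIA can be induced in other cells by other routes, so their rise does not show that the oligonucleotide reached the interferon producers. A good batch could therefore give exactly your result in diluted blood, although results differ between labs on whether CpG-C loses its interferon response in whole blood. That is a mechanistic expectation, and a defective batch remains possible.

I would conclude that this test has not established whether the batch is fit, and I would keep it. Run it on washed PBMCs from a few donors under your intended conditions, beside a known active CpG-C lot, and accept it if secreted interferon alpha is comparable overnight. I am confident that rejection now would be unjustified, and moderately confident that the batch will pass.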